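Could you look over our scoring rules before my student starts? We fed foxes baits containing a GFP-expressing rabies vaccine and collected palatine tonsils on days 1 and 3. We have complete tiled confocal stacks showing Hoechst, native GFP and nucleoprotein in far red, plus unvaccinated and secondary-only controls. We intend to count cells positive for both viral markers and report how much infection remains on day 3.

Remove the GFP requirement. The markers overlap on day 1, but by day 3 some cells loaded with nucleoprotein lack visible GFP, so your rule would understate what remains. Have your student find foci in far red and score every nucleated cell with cytoplasmic staining above your controls. Compare those counts per surveyed volume, and annotate GFP afterward. If a fraction f of these cells lacks GFP, double scoring captures only 1 − f. There is no established value for f, so determine it for both days.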